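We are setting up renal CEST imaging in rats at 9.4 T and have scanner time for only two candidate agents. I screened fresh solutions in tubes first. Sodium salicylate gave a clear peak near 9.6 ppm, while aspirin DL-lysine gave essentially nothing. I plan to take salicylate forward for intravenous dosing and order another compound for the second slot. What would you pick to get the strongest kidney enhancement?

Give the second slot to the aspirin DL-lysine you already own. Your tubes left out both metabolism and distribution. An acetyl group masks aspirin's signal, but blood and liver enzymes remove it in minutes. With activation that quick, the compound that travels better can win. In mouse kidneys, aspirin can yield around threefold more contrast than equimolar salicylate. Support for that figure is limited, and it is not established in rats, so you need your own comparison.

Agree on a tolerable rat dose with your veterinarian, make the solutions fresh, and give equal moles per kilogram of each agent. Beforehand, take a B0 map, unsaturated references and baselines at ±9.6 ppm. Start with a 3-second, 6 µT pulse repeated every 10 seconds.

Keep alternating offsets for 60–70 minutes after dosing. Mice peak at around 30–40 minutes, and both agents look weak in the first few, so a short scan could hide the difference. Calculate one minus the ratio of the +9.6 ppm image to the reference, subtract its baseline value, and choose from those kidney curves.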